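Collagenase chops collagen IV into fragments that an ordinary mass spectrometry search misses. Yet when the thin sheets supporting tissues are dissolved with this enzyme and then trypsin, collagen IV still ranks among the strongest signals, probably because its resistant end domains supply easily detected peptides.

Likewise, tissue tagged with biotin for protein capture seems spoiled once an avidin-based stain has covered the tags. After extraction in hot detergent, however, it gives much the same protein profile as unstained tissue, probably because the avidin unfolds while the biotin stays attached. In both cases, the measurement needs only a small part of the specimen to last.

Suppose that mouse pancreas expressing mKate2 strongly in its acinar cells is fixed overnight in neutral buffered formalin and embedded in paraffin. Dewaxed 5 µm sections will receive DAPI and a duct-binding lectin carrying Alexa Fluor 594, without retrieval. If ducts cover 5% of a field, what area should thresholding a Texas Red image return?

An answer of 5% assumes that processing has erased an earlier signal. But killing a tissue need not disable every molecule in it. Like the end domain or the biotin tag, a folded fluorescent protein is all that the detector requires, although each has its own chemistry. If the acinar cells still glow, they will be counted as ducts, and the area could be several times too large.

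In mouse airway, mKate2 can remain fluorescent through formalin, paraffin and dewaxing, without antibodies or retrieval, and Texas Red filters collect both it and Alexa Fluor 594. Suspect this in pancreas too. Image DAPI-only sections of expressing and non-expressing tissue at identical settings. If the acini show extra signal, use an Alexa Fluor 647 lectin, confirming that a reporter-only section yields almost no area in that channel.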